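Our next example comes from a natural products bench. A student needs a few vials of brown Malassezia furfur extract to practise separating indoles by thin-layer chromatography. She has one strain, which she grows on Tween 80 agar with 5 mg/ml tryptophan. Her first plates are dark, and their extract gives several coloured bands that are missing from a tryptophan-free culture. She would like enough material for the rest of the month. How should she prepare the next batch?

She should make more of the same plates. You may remember that this agar can mislead us when we compare strains at 0.5 mg/ml tryptophan or less. Under those conditions a capable producer may stay pale, since nitrogen is only part of the story, and carbon, inorganic sulfur and the strain itself also matter. For such a comparison, we would use peptone-free mDixon or a glucose medium with sulfate, and check pale strains on the other base.

Now look at what she actually has. She is using ten times that dose, her single strain is already dark, and the compounds she wants are in her extract. No strain is being judged, and no missing colour needs explaining. Tween 80 agar is a perfectly usable way to prepare these metabolites.

So she estimates the number of plates from her first yield, keeps the recipe and incubation time the same, and extracts as before. She then runs the new extract beside the old one and the tryptophan-free control to confirm that her bands are there.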